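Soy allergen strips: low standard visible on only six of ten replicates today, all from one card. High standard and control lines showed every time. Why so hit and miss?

Most likely your low standard sits right at the visual detection limit, where small strip differences decide whether you see a line. The high standard and control have enough signal to hide that. Uneven striping or conjugate along the card comes next, then a weak low standard.

Make the standard fresh and run ten strips each from this card and another, noting their positions, plus a few blanks and some at twice the concentration. Keep volume, timing and lighting fixed.

Scattered misses on both cards that vanish at double strength mean you're at the limit. Misses clustered on one card point to dispensing or pad overlap, so remake it. If everything shows, blame the old standard.

If you must detect that level, try more conjugate or a slower membrane, rechecking blanks. If one monoclonal both captures and detects, excess detector may cover the sites needed for capture. This varies between assays, so test both lower and higher conjugate amounts and antibody loadings.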